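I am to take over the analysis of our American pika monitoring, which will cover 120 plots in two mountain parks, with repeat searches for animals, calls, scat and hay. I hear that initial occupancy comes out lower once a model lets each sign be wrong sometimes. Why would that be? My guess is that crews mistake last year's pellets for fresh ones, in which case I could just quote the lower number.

The drop itself I should expect. With true and false detection probabilities for each sign, the estimate sits about a quarter below that of the standard pooled model.

My explanation is only a candidate, though. Misjudged pellets could contribute, and so could neighbors' calls being placed inside a plot. Equally, a pika that seldom uses a plot might leave sparse, real sign that the model writes off as error. So I have no grounds for calling the lower number the better one.

What I need is a datasheet with a yes or no for each sign on each search, old material excluded, and a grade on every observation. I'll assume that sightings, fresh mucus-bound pellets and fresh pellets accompanying fresh hay are unambiguous, and class the rest as ambiguous.

In the model, sign s will turn up with probability p_s on occupied plots and f_s on empty ones. Pinning f_s at zero for the unambiguous class makes the rest estimable. I'll also tighten the grades and vary the priors to learn how far my choices move things.

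I will run the sign-specific model with and without false positives and give both parks both figures.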